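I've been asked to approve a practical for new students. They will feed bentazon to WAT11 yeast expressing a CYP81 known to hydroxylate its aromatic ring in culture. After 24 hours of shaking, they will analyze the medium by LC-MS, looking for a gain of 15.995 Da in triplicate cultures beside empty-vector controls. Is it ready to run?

We would be searching for a single early product after a whole day with live cells. That can fail when the product is open to further, irreversible reaction. With pinoxaden, hydroxylation of an aryl methyl group makes a primary alcohol, and day-long CYP81 cultures yield the carboxylic acid instead, so a search for the alcohol can come up empty.

That route needs a primary alcohol, though. Here the oxygen goes onto the ring and gives a phenol, which cannot pass through an aldehyde to an acid. Hydroxybentazon is therefore the right target. I'll approve the plan as written, with the 24-hour harvest, the +15.995 search and the empty-vector comparison.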